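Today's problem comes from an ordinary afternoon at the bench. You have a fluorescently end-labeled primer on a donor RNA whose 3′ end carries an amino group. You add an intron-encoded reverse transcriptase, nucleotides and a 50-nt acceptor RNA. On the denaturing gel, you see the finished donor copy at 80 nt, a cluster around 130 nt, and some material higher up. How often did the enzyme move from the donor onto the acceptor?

Eighty plus fifty makes 130, but so does eighty plus fifty nucleotides of another donor. The enzyme can enter a second donor internally or at its end, despite that amino group. Leftover primer also seems able to start directly at template ends, making long products with no switch at all. Extra donor should mop up primer, but it offers more targets. So you have to find out what the bands contain.

Begin by checking annealing on a native gel. Beside your reaction, run one lane without acceptor and another with primer and acceptor but no donor. In the no-acceptor lane, look at 130 as well as 160.

Next measure U, the 80-nt band together with the slightly longer one from non-templated additions. Leave out primer and unfinished copies. Divide everything above into regions and measure each intensity, I. Each molecule has one label, so make no length correction.

Now comes the step that matters most. Cut out every region and sequence it, amplifying in a way that doesn't depend on acceptor sequence. Call c the fraction of reads that begin with a correctly primed, finished donor copy. Call a the fraction of all reads where such a copy runs on into acceptor. Tolerate a few extra junction bases, usually A. Count each molecule once, and say whether acceptor reached after a second donor counts. A hundred independent reads per region gets you within roughly ten percentage points.

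Your percentage is 100 × Σ(I × a) / [U + Σ(I × c)].

Finally, compare the donor-derived signal you inferred with the no-acceptor lane. Expect only rough agreement, since templates compete for enzyme. If both show negligible side products, intensities alone will do under those conditions. If you can't sequence, call the longer-product fraction an upper bound and any background-subtracted figure approximate. Remember that the evidence comes from one enzyme, the formula is unvalidated, and amplification or cloning can skew your fractions.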